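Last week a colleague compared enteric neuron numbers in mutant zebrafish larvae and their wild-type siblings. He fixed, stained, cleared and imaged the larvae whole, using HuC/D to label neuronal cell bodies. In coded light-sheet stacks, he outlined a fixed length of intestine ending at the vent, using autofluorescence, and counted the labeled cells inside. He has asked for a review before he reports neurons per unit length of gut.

Stacks like these are made by passing a sheet of light through a transparent animal, so the intestine is sectioned optically while it sits inside the body. That determines how much checking the outline needs.

When intestine is dissected out and handled, as it usually is from mice, its outer muscle can come away along with the myenteric plexus. The remaining tube may look normal, so such samples need a 3D surface reconstruction to find complete wall. If the readout is tyrosine hydroxylase intensity, bright axon bundles arriving from the mesentery must also be cut out.

Here the gut was never exposed to forceps or pulled from its attachments, so no step could have stripped off a layer. He also counted cell bodies, and incoming axons add nothing to that count.

His outline at a fixed landmark is appropriate, and the coded files guard against biased counting. He should divide each count by the length examined and compare genotypes with each larva as one observation. No further trimming is needed.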